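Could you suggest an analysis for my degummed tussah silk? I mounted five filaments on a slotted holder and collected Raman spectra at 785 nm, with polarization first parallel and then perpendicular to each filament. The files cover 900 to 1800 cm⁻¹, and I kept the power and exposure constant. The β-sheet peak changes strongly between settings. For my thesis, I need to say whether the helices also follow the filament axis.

The usual approach compares the two heights at 1658 cm⁻¹ and takes equality to mean disorder. However, aligned α- and 3₁-helices polarize this amide I peak oppositely, so a filament containing both can show no difference.

Base your answer on several bands. Fit each pair jointly over 1150–1750 cm⁻¹, sharing peak positions, widths and shapes and retaining relative intensities. Calculate P = (I∥ − I⊥)/(I∥ + I⊥) from the heights at 1658, 1266, 1241 and 1416 cm⁻¹, using your replicates and repeated fits for errors.

If 1658 is near zero while 1266 and 1416 are clearly polarized, report oriented helices, probably of both kinds. For axial helices, positive amide I with negative 1266 means that α dominates, and the reverse points to 3₁. Write "consistent with random" only when all four values lie tightly around zero. Leave other patterns unresolved, including polarization at 1241 alone, which your β-sheets could cause.

How often this cancellation occurs is unknown. Solid-state ¹³C NMR can help establish whether your silk contains both helices.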